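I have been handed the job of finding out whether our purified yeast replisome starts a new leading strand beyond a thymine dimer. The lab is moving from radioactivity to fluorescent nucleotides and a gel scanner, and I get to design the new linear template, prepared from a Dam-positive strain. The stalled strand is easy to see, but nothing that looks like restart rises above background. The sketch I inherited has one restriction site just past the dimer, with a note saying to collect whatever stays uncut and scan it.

The sketch relies on re-priming leaving a single-stranded gap that escapes cutting. But lagging-strand daughters can also survive a cut about 20 nt downstream, and they will fluoresce too. Re-priming gaps can exceed 85 nt, so I have room to cut farther out.

1. I will place unique sites for three different duplex-specific enzymes at about 20, 50 and 85 nt past the dimer. This spread matters most. The distances rest on qualitative evidence from one system, so I need an adjustable window.

2. I will leave 5 kb beyond the dimer, so that daughters unwound without restart run ahead of full-length DNA. With a few hundred bases, they would comigrate.

3. After labelled replication without ligase, I will cut near the origin, 2 kb before the dimer, to remove the variation from scattered start sites.

4. I will electroelute full-length DNA from a native gel and split it three ways. Each aliquot gets DpnI, to destroy unreplicated template, plus the nearest enzyme, the nearest two, or all three.

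5. I will run each digest on a native gel, then in a denaturing second dimension, and inspect the resistant full-length band. Re-primed daughters should give a 2 kb stalled strand and a restart strand of 5 kb minus the gap. Okazaki fragments of a few hundred nucleotides will expose lagging-strand daughters.

6. I will keep the shortest window that removes the Okazaki signal and retains both leading-strand products.

7. I will check that both products vanish with undamaged template, and also without an essential origin-firing factor, since replication-independent labelling gives full-length signal too.

Cutting at a distant site is a tempting shortcut for confirmation, but lagging-strand daughters are duplex there as well. I need to see the strands. My answer will be a lower bound, because gaps ending before my farthest site are lost.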